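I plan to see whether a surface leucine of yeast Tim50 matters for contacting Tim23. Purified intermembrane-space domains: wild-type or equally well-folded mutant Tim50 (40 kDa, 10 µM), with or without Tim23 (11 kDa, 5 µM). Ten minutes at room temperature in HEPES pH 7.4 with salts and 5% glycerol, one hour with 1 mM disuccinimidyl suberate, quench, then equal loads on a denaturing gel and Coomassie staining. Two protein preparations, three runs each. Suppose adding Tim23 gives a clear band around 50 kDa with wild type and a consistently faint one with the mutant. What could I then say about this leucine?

The first thing to settle is what the band contains, since disuccinimidyl suberate can also join copies of the same protein. A Tim50 dimer would run near 80 kDa and a Tim23 dimer near 22 kDa. Reaching 50 kDa with Tim23 alone would take four or five copies, which is unlikely at 5 µM and should leave a ladder of smaller products. Your band needs Tim23, responds to a change in Tim50 and matches the 51 kDa expected for one of each, so self-crosslinking is a poor explanation.

You might also wonder whether the mutant binds normally but crosslinks badly. The reagent targets lysines and amino termini, however, so replacing leucine removes no reactive group. With folding preserved, a local shift large enough to suppress most crosslinking without affecting binding is possible but less likely than weaker association.

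You could say that this leucine is important for normal association of the two intermembrane-space domains in vitro, and that it probably lies in or near the Tim23-binding surface. The result doesn't prove that the side chain itself touches Tim23, and because crosslinks accumulate over the hour, the intensity ratio shouldn't be quoted as a fold change in affinity.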